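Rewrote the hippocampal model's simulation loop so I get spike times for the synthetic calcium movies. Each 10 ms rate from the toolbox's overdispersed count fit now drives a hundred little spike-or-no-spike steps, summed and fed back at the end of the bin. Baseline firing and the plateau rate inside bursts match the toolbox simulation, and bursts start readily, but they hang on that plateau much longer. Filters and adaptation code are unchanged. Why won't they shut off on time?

Your new loop has most likely lost the overdispersion. A hundred independent spike-or-no-spike draws at a fixed rate give a binomial count, with variance slightly below the mean. A negative binomial fit has variance mu + mu²/r, which is far larger at plateau rates. In the toolbox, an occasional very low count weakens the recurrent drive enough for an adapting burst to collapse. Your counts have the right mean but are too steady to provide that exit.

Draw each 10 ms count from the toolbox's own sampler with the fitted dispersion, feed that count back, and then scatter that many spike times within the bin. Uniform placement is fine for calcium movies, since the indicator decays over much longer than 10 ms. You could even add the times to saved toolbox output and drop the new loop entirely.

If you need the substeps and the fit is negative binomial, multiply the rate by a gamma variable with shape r and scale 1/r, drawn once per unit per bin, then take Poisson draws in each substep. Redrawing that same gain at every substep would average away most of the extra variance. Check whether the toolbox reports r or its reciprocal.

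To confirm, hold the expected count at its plateau value, draw about 100,000 bins from each sampler, and compare variances and the fraction of zeros. Then swap only the sampler in your loop and compare durations over a hundred or so bursts.

If the count distributions match and bursts still linger, replay one identical count sequence through both loops and compare the drive and adaptation states bin by bin. That will expose feedback arriving a bin late or adaptation being updated on the wrong clock.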